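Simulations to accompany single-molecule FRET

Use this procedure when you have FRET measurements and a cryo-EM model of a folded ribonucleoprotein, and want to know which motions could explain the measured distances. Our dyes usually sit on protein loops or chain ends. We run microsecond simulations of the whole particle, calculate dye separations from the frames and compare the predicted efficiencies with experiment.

1. Generate the ensemble in fixed-charge water. Polarizable O3P with ff19SB/OL3 can unravel loops, ends and metal sites well within a microsecond, displacing your labels.
2. Simulate both ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E. Evidence on model failures is sparse, so your particle needs its own comparison.
3. Follow interface and RNA tertiary contacts across every trajectory. OPC may preserve them for 500 ns and break them afterward.
4. View the frames with unusual dye separations before accepting them as better sampling, because a damaged particle can match a FRET value by accident.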